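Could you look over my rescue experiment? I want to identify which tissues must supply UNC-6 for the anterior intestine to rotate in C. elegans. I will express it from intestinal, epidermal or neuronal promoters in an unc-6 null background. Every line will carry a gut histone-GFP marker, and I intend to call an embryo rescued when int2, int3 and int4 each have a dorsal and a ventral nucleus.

Cross in a membrane reporter first, or an ineffective construct could look like a rescue. Defective unc-6 rings can display dorsal and ventral nuclei, although I can't give you a rate.

Image uncompressed, stage-matched embryos at 393–441 minutes, and compare cell boundaries with both midlines in transverse projections. Expect three completed rings in most wild types and hardly any unrescued mutants. Follow direction separately with low-light movies begun before rotation, since mutant int2, when it turns, usually reverses. Call a line rescued only if it restores both boundary positions and clockwise int2 rotation, viewed from the front.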